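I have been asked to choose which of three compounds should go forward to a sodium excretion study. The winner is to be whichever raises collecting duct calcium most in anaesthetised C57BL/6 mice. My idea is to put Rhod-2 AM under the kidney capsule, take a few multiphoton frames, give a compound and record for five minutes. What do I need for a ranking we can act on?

First I need labelled ducts. Subcapsular dye leaves them nearly blank, even with sulfinpyrazone, so I will micropuncture a superficial tubule or the neighbouring interstitium and infuse 10 µM Rhod-2 AM at 5–10 nl/min for 15–20 minutes.

Some loaded cells also flash to about three times their resting fluorescence unprompted. With only a few starting frames, I could crown an inactive compound. I will record five minutes on each side of dosing, include vehicle mice, and advance the compound whose change in peak size and frequency most clearly exceeds vehicle.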